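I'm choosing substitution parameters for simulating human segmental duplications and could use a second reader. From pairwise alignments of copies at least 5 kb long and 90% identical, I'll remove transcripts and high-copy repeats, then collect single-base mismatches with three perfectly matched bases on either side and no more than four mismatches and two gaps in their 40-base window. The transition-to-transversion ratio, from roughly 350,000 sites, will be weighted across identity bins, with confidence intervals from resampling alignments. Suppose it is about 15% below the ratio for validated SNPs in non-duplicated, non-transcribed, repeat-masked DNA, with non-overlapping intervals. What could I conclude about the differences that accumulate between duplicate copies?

With that many sites, and intervals obtained by resampling whole alignments, chance is an unlikely explanation. The next thing I would ask is whether misalignment could produce the gap, since randomly paired bases give a transition-to-transversion ratio of about 0.5 and would pull your value down.

We can estimate how much it would take. If the SNP ratio is roughly 2.1, yours is about 1.8, meaning that transitions fall from about 68% to 64% of sites. With false mismatches being one-third transitions, roughly one site in ten, or some 35,000, would have to be spurious. Yet these are long, highly similar alignments with high-copy repeats removed, and every retained site has six matching neighbours within a window containing few mismatches or gaps. An occasional misplaced indel will get through, but contamination on that scale is implausible, so I would accept the difference.

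What you have measured is the spectrum of differences remaining between copies. That reflects mutation together with everything that happens afterwards, including gene conversion and repeated changes at fast sites such as CpG, which preferentially hide transitions. The ratio alone does not apportion those contributions or establish a distinct mutational mechanism. For the simulation, it is therefore the value that your simulated pairs should reproduce at matching identities and after the same filtering. If your model takes kappa, remember that this is about twice the count ratio at equal base frequencies, before any multiple-hit correction.

You can conclude that the single-base differences accumulated between duplicate copies really are modestly richer in transversions than SNPs in unique DNA, although transitions still predominate. Calibrate the simulation to the duplication ratio, about 0.85 times the SNP value.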